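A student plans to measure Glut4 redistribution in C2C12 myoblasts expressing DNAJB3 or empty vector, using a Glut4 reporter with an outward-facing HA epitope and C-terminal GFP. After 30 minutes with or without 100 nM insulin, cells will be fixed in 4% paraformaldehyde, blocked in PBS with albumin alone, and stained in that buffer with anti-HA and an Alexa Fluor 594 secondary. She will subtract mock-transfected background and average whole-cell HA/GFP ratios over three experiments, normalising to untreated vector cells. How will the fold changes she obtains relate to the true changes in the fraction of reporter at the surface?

Her ratio depends on the antibody reaching only exposed HA while GFP reports the whole reporter pool. With no detergent in the blocking or staining buffer, that is a reasonable expectation. Paraformaldehyde can make some membranes leaky, which would add internal signal and compress the changes. As a rough illustration, if the surface fraction rose from 10% to 20% and antibody reached 2% of the internal pool, she would see about 1.8-fold instead of twofold. Erasing the response would take extensive permeabilisation, which is unlikely with ordinary methanol-free fixation.

You might also wonder whether DNAJB3 changes reporter expression, or whether fixation dims GFP. Dividing by GFP corrects for abundance, and a common loss of brightness cancels on normalisation, as do antibody labelling efficiency and detector gain. Mock subtraction removes the additive background that would otherwise flatten the response.

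With unsaturated images and constant settings, her fold changes should therefore approximate the true fold changes in the surface fraction of reporter, relative to untreated vector cells. A ratio of two means about twice the fraction at the surface. It will not give her the absolute percentage there, or distinguish faster exocytosis from slower internalisation.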